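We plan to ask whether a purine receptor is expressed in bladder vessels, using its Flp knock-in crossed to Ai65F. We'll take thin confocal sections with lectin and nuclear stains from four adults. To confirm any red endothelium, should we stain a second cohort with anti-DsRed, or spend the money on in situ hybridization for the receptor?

Many would worry about mistaking perivascular nerves for endothelium, but your counterstained confocal sections should separate them. I'd look instead at your reliance on an engineered block, since these can let activity through in particular cells. The protein GDF15, mutated to prevent its cleavage, still emerges at its cleaved size from one cell line, possibly through a backup site.

If your reporter is active despite its stop cassette, anti-DsRed will faithfully confirm it in every cohort, and you'll wrongly report vascular expression.

Choose hybridization. For reasons still unknown, Ai65F can produce tdTomato in bladder, gut and tracheal vessels with no Flp, so consider this probable background. Image reporter-only bladders as well, at matched copy number and exposure, before claiming present or past expression from the color. Score transcripts in unlabeled cells too, as a cross can overlook most expressing cells in one tissue while performing well in another.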